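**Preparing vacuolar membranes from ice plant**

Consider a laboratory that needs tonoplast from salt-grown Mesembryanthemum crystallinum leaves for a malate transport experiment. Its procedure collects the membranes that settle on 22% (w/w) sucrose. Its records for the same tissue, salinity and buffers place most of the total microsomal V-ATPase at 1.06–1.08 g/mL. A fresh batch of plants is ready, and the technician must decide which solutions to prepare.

A sucrose step retains membranes that are less dense than the sucrose itself. For a 22% step, the cutoff is about 1.09 g/mL. Trouble arises when a plant's tonoplast exceeds this value, as in Salicornia bigelovii shoots, where the estimate is 1.11–1.13 g/mL. For that reason, a succulent halophyte whose membrane densities are unknown should have its markers mapped on a continuous gradient before any steps are chosen.

Here the density is already known. Most of the tonoplast marker is lighter than the cutoff under the very conditions to be used, so the conventional step will retain it. Succulence and salt tolerance give no reason to overrule that measurement.

The technician should make the usual solutions, layer the microsomes over 22% sucrose, and spin at 100,000 × g for two to three hours in the cold. The band on top of the step is then collected, diluted, pelleted and resuspended for the assay. The routine checks of purity and vesicle sealing apply. A denser step would chiefly add unwanted membranes.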